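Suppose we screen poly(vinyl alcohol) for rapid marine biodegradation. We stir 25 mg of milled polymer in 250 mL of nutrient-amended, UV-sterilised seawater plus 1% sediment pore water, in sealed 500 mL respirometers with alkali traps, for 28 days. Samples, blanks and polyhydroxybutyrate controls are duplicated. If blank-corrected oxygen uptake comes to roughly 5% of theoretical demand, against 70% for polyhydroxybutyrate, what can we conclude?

The first consideration is whether the bottles could have supported degradation. Poly(vinyl alcohol) requires about 1.8 mg of oxygen per mg, or 45 mg per bottle, while the headspace holds roughly 70 mg. The observed uptake is only about 2 mg, so oxygen was not limiting. The polyhydroxybutyrate result also shows that the pore water supplied an active community despite the sterilised seawater.

Stopping at 28 days could miss slow degradation or a long adaptation period, and specialised poly(vinyl alcohol) degraders tend to be scarce in seawater. That would matter for a claim about eventual fate. The question here, however, is rapid degradation, and uptake would need to be roughly twelve times higher to reach a customary 60% threshold. A later rise would not alter what happened within a period sufficient for the control.

The supported conclusion is that this poly(vinyl alcohol) is not rapidly biodegraded under these marine screening conditions. The 5% represents little or no mineralisation, being small enough to reflect blank variation or residual acetate. It does not establish permanent persistence, which would need longer tests with other inocula.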